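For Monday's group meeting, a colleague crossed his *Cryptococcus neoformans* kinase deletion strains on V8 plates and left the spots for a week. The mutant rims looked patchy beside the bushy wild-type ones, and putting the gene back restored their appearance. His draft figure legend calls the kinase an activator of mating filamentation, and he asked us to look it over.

The legend goes beyond the evidence. Complementation links the patchy rim to the kinase, but cannot establish direction. Losing a repressor can produce filaments within roughly 8 hours and still leave a poor rim days later.

He should repeat the cross so that he can see its beginning among separated cells. That means running diluted, equal-partner mixtures of matched cell count down slides filmed with V8 agar, at a dilution where wild type still filaments. The slides stay humid and equally lit at 26°C. The key inspection comes at 8–9 hours, before wild type gets going, with others at 18 and 44. Each time, he should divide filaments by cells in comparable interior fields at 100–200×.

If the mutant starts first and has more interior filaments, the legend should say "repressor". If it lags and has fewer, "activator" is supported. Since labs differ on whether this reversal occurs, he should test it with parallel spots and look for an opposite overexpression phenotype. For now, he can report only a reduced day-seven fringe.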